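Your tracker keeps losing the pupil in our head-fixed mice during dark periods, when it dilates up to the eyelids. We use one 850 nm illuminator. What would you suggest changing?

I would first add a little steady visible light to keep the pupil smaller. Once the lids cover its edge, the tracker has too little outline to fit, and extra 850 nm light won't constrict it.

1. Place a dim, diffuse green or UV LED near the tracked eye, or raise the screen's black level. Increase it until iris shows all around the pupil even during running, then keep it fixed across animals. Allow several minutes for adaptation.
2. Replay a failed segment. If the edge is visible when tracking drops, raise any maximum pupil size limit, widen the search region and reset the threshold using a dilated frame.
3. If the pupil merges with eyelid shadow, move the illuminator or add a second, diffused one opposite. Keep it off the camera axis, and check that the extra reflection doesn't confuse corneal reflection tracking.

If you need true darkness, save the video, label the visible pupil edge with DeepLabCut and fit an ellipse to the confident points. For eye position alone, topical pilocarpine is an option with veterinary approval, but it rules out pupillometry and can affect vision.

Flag lost frames rather than interpolating long gaps, because they cluster at high arousal and will bias your averages.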